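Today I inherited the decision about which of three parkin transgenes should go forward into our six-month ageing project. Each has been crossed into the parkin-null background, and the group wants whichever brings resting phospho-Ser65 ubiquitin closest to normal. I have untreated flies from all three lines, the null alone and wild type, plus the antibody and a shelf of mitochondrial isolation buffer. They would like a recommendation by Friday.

Any ranking depends on seeing the full gap between null and wild type. If I isolate mitochondria, most of that gap may vanish, and a useless transgene could look like a rescue. The phospho-ubiquitin accumulates on bloated, damaged muscle mitochondria that probably do not follow healthy ones through differential spins. Where they go is unsettled. They also carry little ATP5A, so even marker bands would give me false comfort. The isolation buffer can stay on the shelf while I extract whole animals in detergent.

I will collect independent batches of fifteen males per genotype, aged 2–3 days so that age cannot masquerade as poor rescue. Each batch goes directly into 180 µL of cold RIPA, made with 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS, and protease and phosphatase inhibitors. Using 1.4 mm ceramic beads, I will give three 10-second pulses with cooling between them, followed by 10 minutes on ice. Only then will I spin at 21,000 × g, first for 5 minutes, keeping 90 µL, and again for 10 minutes, keeping 50 µL.

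Each lane gets 30 µg in LDS buffer, and its signal is normalised to a total-protein stain. I also need a USP2-treated null sample to show which signal really is ubiquitin, and wild types fed 5 mM paraquat for three days as a positive control.

Before ranking anything, I want the null to be strong and the untreated wild type almost blank. Then I can calculate fractional rescue as (null − transgenic) / (null − wild type), using normalised signals from the same membrane. I will recommend the line that is consistently nearest to one. If two lines both give blank lanes, I must call it a tie, because this assay cannot distinguish trace amounts.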